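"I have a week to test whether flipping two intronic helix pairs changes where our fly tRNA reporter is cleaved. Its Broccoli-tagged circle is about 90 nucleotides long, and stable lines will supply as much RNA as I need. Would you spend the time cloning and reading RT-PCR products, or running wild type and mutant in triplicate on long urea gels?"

"Low yield from a helix mutant would ordinarily be the worry, but you have ample RNA. The choice turns on whether repeating an indirect measurement makes it more specific, and it doesn't. If residual folding slows a ring, it will do so in every replicate. Your flipped pairs stay in the circle, so three beautiful gels could convince you of a displaced cut that never occurred.

"Spend the week on clones. A few substitutions can give these circles a reproducibly slower band with the very same junction, and even a doublet can return just one junction sequence. Shape or base modification probably accounts for this, though neither is established.

"Use divergent primers on cDNA from both lines, sequence several clones each, and align them to their own precursors. Added exon bases or absent intron bases would indicate moved boundaries. Matching junctions argue against that, whatever a gel shows. Until you have the reads, don't describe any shift as suggesting altered cleavage."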